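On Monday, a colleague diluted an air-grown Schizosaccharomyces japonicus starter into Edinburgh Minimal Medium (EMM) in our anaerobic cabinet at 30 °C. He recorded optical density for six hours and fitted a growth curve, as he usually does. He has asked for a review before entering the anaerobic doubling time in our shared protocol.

Repeat this as a pilot, first growing an anaerobic EMM preculture through exponential phase and then measuring fresh EMM flasks seeded from it at 30 °C. Monday's readings may reflect lipids carried over from air.

Although this yeast needs no added sterols and can achieve roughly aerobic rates in anoxic EMM at 37 °C, EMM performs inconsistently across laboratories for reasons still unknown. Check it here alongside aerobic EMM and anaerobic yeast extract with supplements (YES). If only those controls grow, adopt a tested replacement, either YES or buffered, supplemented yeast nitrogen base.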